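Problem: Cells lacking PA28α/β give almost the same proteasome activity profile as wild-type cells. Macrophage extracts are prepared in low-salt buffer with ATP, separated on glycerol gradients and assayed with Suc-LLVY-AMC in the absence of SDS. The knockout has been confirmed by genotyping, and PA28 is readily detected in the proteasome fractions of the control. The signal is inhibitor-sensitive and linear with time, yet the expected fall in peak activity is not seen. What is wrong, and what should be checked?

Most likely nothing is wrong. Macrophages can lose PA28α/β with little change in gradient LLVY activity, even in low salt without SDS. The reason is unsettled, but 19S-capped proteasomes may dominate the peak, and hybrids that lose PA28 still have a 19S cap to activate them. This may not hold in every preparation, so check it across independent wild-type and knockout extracts.

Judge the loss by blotting both gradients for PA28α, PA28β, Rpt5 and a 20S subunit. Include LMP7, since activity can miss changes in that too. Compare absolute rates around the 20S region, though the difference may be small there as well. Better still, run a native gel with an LLVY overlay, then blot it, since cosedimentation does not prove binding.

If PA28 complexes are scarce, treat both genotypes with 20 ng/mL interferon gamma for 24 to 48 hours. Keep the assay buffer low in salt too, because salt weakens binding. Even abundant complexes need not contribute much signal, but you can check the knockout for compensation by extra 26S, PA28γ or PA200. Adding recombinant PA28αβ to knockout 20S fractions provides a positive control for activation.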